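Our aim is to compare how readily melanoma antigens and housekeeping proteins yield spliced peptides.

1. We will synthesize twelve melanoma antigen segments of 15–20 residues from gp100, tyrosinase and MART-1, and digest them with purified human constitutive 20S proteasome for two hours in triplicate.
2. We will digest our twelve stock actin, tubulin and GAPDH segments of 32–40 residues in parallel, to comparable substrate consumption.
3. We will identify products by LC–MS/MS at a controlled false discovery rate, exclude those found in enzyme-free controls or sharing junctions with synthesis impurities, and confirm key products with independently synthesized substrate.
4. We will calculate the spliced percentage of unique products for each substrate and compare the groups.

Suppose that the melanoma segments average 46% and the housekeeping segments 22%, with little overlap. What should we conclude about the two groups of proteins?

Every melanoma segment is 15–20 residues long and every housekeeping segment is 32–40, so I cannot separate protein class from substrate length. I need to work out whether length could plausibly produce a gap this large.

My first thought is that longer substrates offer more fragment pairs to join, which should favor the housekeeping group and make the result look conservative. But the percentage counts only products that are detected and pass the filters. A long substrate may spread its splicing over many scarce products that fall below detection, while its abundant hydrolysis products remain visible. Its larger search space can also make spliced sequences harder to accept at the same false discovery rate.

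Step 3 could add to this. A synthetic 40-residue peptide usually carries more deletion sequences than a short one, and a deletion creates the same junction as a splice that skips those residues. Excluding shared junctions is sensible, but it risks removing more true spliced products from the housekeeping digests. Confirming key products with fresh substrate supports those retained without recovering those discarded. Length may also change how substrates enter the proteasome and how long fragments stay there, so I cannot confidently predict even the net direction of the bias.

I am much less worried about unequal digestion, since consumption is comparable, or about contaminants passing as spliced products, given the enzyme-free controls and junction filter. The small overlap between groups argues against noise, but a systematic length effect would separate them just as cleanly.

I would conclude only that these short melanoma segments give a higher spliced share of identified products than these long housekeeping segments. I am quite sure the design cannot attribute that difference to the two groups of proteins. To make that comparison, I would replace the stock peptides in step 2 with housekeeping segments of 15–20 residues, chosen by the same rule and synthesized to the same purity as the melanoma set.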